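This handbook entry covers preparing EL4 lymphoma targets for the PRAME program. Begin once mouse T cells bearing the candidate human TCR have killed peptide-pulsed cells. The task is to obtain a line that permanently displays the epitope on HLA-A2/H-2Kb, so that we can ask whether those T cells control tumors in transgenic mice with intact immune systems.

1. Fuse the epitope, human β2m and chimeric heavy chain, retaining Y84 and adding H74L (mature numbering). This is the best-supported arrangement, although the decisive feature remains unidentified.
2. Do not default to mouse β2m with Y84A or a disulfide trap. In this chimera, either can yield no response from competent T cells.
3. Before implanting, confirm killing and cytokine release relative to an irrelevant-epitope line, because success with one epitope may not carry over.
4. If only pulsed targets are recognized, test β2m species and groove substitutions independently to locate the fault.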